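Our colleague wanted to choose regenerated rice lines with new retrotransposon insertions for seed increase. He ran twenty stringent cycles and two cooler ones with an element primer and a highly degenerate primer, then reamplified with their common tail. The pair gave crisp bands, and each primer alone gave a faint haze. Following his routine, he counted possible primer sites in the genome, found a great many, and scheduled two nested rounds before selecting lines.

Counting sites is the customary way to predict background, but it ignores how seldom a highly degenerate primer actually primes. If that probability is p, linearly enriched junctions scale roughly with p and background with p². With only two permissive cycles and band-free controls, his bands should be junctions.

He should skip nesting, keep the cooler cycles at one to three, and clone bands missing from the parent line. The model remains unproven, so he should verify that element sequence extends past the primer into a flank before bulking seed.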